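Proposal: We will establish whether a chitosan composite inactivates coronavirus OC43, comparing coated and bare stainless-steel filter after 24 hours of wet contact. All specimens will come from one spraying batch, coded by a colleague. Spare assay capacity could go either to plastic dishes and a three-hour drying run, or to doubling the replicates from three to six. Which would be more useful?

Review: Observer bias is the usual objection, but coding deals with it. My concern is that everything is measured from one baseline whose own activity is unknown. Whatever that baseline contributes disappears in the subtraction. Geochemists find that fresh crushed rock can yield more extractable material than weathered rock, probably because crushing makes it reactive, so subtracting it hides new minerals.

Here the steel would mask the composite, and extra replicates would only tighten a misleading zero.

Choose the first option. Bare filter can lower recoverable OC43 by roughly 4.5 log more than plastic during this exposure. Treat three sterile plastic dishes exactly like the specimens, to distinguish that loss from natural decay. Then dry 75 µL on each surface in the cabinet. Bare steel should now match plastic, and if it does, you can attribute further loss to the coating.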